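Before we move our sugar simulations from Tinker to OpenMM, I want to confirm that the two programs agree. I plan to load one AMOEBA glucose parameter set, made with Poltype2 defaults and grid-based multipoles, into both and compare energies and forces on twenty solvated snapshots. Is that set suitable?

Yes, it is. The default 0.7 scaling of hydroxyl oxygen quadrupoles matters when you compare glucose's hydration free energy with the usual reference, which it misses by several kcal/mol. Your programs share one parameter set, so the scaling affects them equally.

Match the coordinates, box, cutoffs, Ewald settings and polarization convergence. Convert to common units, then compare each energy term and the atomic forces. Trace any mismatch through the settings, file conversion and implementation. Go ahead with the default set in both programs.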